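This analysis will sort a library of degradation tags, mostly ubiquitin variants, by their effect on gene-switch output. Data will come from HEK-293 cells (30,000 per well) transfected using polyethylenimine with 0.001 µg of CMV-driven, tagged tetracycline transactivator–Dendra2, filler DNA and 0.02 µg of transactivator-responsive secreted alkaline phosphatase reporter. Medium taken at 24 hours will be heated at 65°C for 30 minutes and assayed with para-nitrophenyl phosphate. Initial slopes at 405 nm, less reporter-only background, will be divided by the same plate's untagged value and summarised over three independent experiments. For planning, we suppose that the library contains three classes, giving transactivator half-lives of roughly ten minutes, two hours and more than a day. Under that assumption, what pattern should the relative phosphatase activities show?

Phosphatase accumulates in the medium, so activity reflects transactivator abundance over the whole day. Toxicity could mimic degradation only by substantially impairing the transfected cells, which is unlikely with 1 ng of construct adding little to their large ubiquitin pool. Low readings will therefore be read as destabilisation. With equal synthesis and a stable untagged protein, the three half-lives give average abundances of roughly 2%, 20 to 25% and at least 80% of untagged, although partial promoter saturation may lift the lower outputs. Relative activities should thus form three ordered groups, with ten-minute tags near background, two-hour tags intermediate and the longest-lived tags close to one.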